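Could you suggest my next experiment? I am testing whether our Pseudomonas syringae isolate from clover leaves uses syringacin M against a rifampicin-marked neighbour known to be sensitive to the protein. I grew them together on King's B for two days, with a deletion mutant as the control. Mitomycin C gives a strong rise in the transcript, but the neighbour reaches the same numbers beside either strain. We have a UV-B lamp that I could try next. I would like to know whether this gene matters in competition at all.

I would try drying before the lamp. UV is another way to induce expression, which you already have. With no known dedicated lysis gene, the protein is probably stuck in the cells, and drying lets it out.

Combine washed cultures at OD600 0.01, pairing the neighbour 1:1 with each strain. Spot 5 µL onto 6 mm paper discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, lift the discs into an open, empty dish in a sealed box with saturated MgCl₂. Give them 4 hours at room temperature, keeping undried controls for both pairings. Then lay them, unrinsed, on fresh overlay plates at 28°C and count selectively 48 hours after spotting. Counting before regrowth can miss the effect.

Your readout is log10(neighbour CFU with mutant / neighbour CFU with producer), which should turn positive only on dried discs. Use spare discs to confirm that drying kills about 99% of producers and that the mutant recovers equally well. Your pair may behave differently, so if nothing appears, immunoblot cell-free disc washes for tagged protein.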